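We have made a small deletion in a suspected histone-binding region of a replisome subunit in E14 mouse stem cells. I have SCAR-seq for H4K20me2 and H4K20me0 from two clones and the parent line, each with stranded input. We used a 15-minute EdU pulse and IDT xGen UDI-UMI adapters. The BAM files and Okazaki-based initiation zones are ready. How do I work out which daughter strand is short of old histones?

Settle the sign before looking at the clones. Your adapters are reported to make read 1 complementary to the nascent strand, contrary to what generic Y-adapter geometry suggests. The standard score would then place the deficit on the wrong daughter.

1. Define F and R by forward and reverse read 1 alignments, and make sure your software does not also swap them.
2. Bin each at 1 kb as counts per million, averaging over 30 neighbours per side. Subtract input, zero any negatives and remove bins where neither strand reaches 0.3.
3. Average **(R − F)/(R + F)** around initiation zones. For H4K20me2, a rise from negative on the left to positive on the right means that the lagging strand has relatively fewer old histones.
4. Put MCM2-2A cells through the same adapters and code. Their H4K20me2 should strongly favour the leading strand, and a mirror image means the sign is wrong.

Keep that control, since the inversion rests only on a methods note. Your two marks can oppose each other, and your clones can agree, under either sign.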